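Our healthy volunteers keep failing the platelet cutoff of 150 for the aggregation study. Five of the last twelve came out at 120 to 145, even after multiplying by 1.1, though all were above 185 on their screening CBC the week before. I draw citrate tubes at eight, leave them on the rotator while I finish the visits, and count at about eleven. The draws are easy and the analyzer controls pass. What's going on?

Most likely the platelets are clumping during those three hours on the rotator. That can lower a citrate count by roughly 30%, so your five were probably normal when drawn. Multiplying by 1.1 only corrects for dilution.

1. Count immediately after drawing, since citrate counts fall even in standing tubes, or use a same-visit EDTA count for eligibility if the protocol allows.
2. Invert the aggregation tubes gently three or four times, then leave them capped, upright and still at room temperature. Finish testing within four hours.
3. To confirm, count two citrate tubes from one volunteer immediately, rotate one, stand the other, and recount both at eleven with films. A larger drop in the rotated tube settles it. Clumps may be small and easy to miss.

If fresh corrected counts are still well below EDTA, check tube fill and look for clumps. Losses vary too much to correct by formula, so retest those five before excluding them, and review any aggregation results from rotated tubes.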